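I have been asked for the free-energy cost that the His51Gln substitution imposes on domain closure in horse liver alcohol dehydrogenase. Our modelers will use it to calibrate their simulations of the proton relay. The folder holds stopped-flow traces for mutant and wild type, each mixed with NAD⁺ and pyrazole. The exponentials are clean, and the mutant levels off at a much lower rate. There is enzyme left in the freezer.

I should remeasure closure with trifluoroethanol and caprate before calculating any energy. Pyrazole traps the closed enzyme by binding, losing a proton and forming an adduct. The chemistry after binding is first-order, so excess pyrazole cannot hurry it. If the damaged relay slows it, I would be handing the modelers a proton-transfer defect labeled as a conformational one.

Trifluoroethanol forms no adduct, and caprate is already ionized. I will follow tryptophan quenching in both proteins, varying NAD⁺ and each trap, and extrapolate to saturation. Closure that precedes trapping must have the same constants with all three, so a loss peculiar to pyrazole belongs to its chemistry.

Next I will fit the fastest trap's curves globally by numerical integration, with a fluorescence factor for each enzyme species. That gives K = k_close/k_open, and then ΔΔG = −RT ln(K_mutant/K_wild-type). Every tenfold error in that ratio costs about 1.4 kcal/mol at room temperature.

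I will label the energy model-dependent, since even the fastest trap may partly limit the rate. If the traps agree, the existing traces will serve.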